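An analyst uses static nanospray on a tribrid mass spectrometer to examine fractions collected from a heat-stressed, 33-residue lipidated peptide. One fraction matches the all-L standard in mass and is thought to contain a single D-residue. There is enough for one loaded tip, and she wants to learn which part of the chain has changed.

Spend the tip on HCD of 4+. Inversion leaves masses unchanged, so only the division of signal among cleavages can locate it. That division depends on charge, and 3+ can give full ladders without site information, despite its less mobile protons. Divide each fragment by total matched intensity to cancel spray strength, then subtract the standard's values. The strongest significant gain among doubly charged y(n) ions suggests residue 33 − n or the preceding one, for central sites only. Evidence is narrow, so check charges on a known central epimer if available.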